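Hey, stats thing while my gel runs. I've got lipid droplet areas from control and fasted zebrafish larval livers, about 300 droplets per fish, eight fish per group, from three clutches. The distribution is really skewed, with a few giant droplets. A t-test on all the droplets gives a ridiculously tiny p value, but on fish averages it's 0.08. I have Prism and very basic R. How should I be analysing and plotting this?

Use the fish as your unit, so n is eight per group. Droplets within a fish aren't independent, which makes that tiny p value misleading.

Log-transform the areas and average them per fish to tame the skew. In Prism, run a two-way ANOVA with treatment and clutch as main effects, assuming each clutch contributed to both groups. Back-transform the treatment difference and its confidence interval to report a fold change. A mixed model in R should give much the same answer.

Plot each fish's geometric mean, coloured by clutch, over faint individual droplets on a log axis.

If the giants interest you, add each fish's 90th percentile as an exploratory measure. Should the result stay borderline, use it to size a new experiment with more clutches, since extra droplets will barely help.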